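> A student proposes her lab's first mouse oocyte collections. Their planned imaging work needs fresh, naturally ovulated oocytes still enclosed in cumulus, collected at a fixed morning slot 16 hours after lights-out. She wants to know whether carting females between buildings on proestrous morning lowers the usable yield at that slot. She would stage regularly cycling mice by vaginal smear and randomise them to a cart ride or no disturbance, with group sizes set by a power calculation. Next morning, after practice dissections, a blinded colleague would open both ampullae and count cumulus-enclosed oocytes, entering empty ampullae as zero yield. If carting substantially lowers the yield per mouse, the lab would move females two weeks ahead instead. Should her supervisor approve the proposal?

Counting oocytes in the ampulla works when ovulation has finished and the cumulus masses have not yet dispersed, so the first thing to ask is whether carting could upset that timing. It could. From what is known of mouse reproduction, stress on proestrous morning can suppress or delay the LH surge, and an empty ampulla might belong to a female who will ovulate hours or a day later.

That would undermine a claim that carting abolishes ovulation. Her question, however, is how many usable oocytes are available at a fixed slot. A late oocyte is as useless for that imaging session as one never released, so zero is the correct entry. Excluding empty mice would hide the very loss she wants to measure, and a later collection would not change the decision.

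Could the slot itself leave both groups with nothing? Mice generally ovulate in the middle to later part of the dark period, and the cumulus persists for many hours, so most ovulating controls should still have enclosed oocytes 16 hours after lights-out. Any that have lost their cumulus would also be unavailable in routine collections.

Smearing is itself a disturbance, and an occasional mouse will be staged wrongly. But staging precedes randomisation, so both affect the groups alike, and the real workflow would need staging too. Inexperience could produce false zeros through torn or missed ampullae, but the practice dissections address that, and blinding prevents a harder search in one group. Natural yields also vary enough to hide an effect in a casual pilot, which is why her power calculation matters.

Finally, the result leads to a sensible action. Two weeks allows roughly three cycles for recovery from a short move and removes the journey from the sensitive morning, whether it acts by delaying or by blocking the surge.

I am confident that none of these objections damages the comparison, although I cannot say whether a cart ride is stressful enough to lower yield. Her supervisor should approve the proposal as written.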